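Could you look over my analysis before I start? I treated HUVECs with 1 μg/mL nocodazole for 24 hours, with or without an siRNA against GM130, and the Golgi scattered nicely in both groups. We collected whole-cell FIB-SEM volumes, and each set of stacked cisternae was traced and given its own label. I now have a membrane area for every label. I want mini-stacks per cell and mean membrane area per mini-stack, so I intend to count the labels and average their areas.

Go ahead: count the labels in each cell, and divide their summed area by that count.

Counting objects can mislead in fluorescence images, where two joined mini-stacks blur into one punctum, and stack numbers must then be estimated from object length. Your labels follow the cisternae themselves, so each already represents one stack, even when it has a partner. A further correction would inflate your counts.

Reports differ on how common pairing is, so look at a few adjoining stacks in your volumes and confirm their separate labels during routine tracing review.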